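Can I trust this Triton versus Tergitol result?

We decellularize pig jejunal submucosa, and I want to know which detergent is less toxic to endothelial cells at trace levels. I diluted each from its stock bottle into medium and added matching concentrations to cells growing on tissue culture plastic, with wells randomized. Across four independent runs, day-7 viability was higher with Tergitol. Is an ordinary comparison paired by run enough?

Yes. Detergent rankings in this field can go wrong when cells grow on strips from opposite sides of the submucosa, because one strip may be smooth and the other wrinkled, and that difference can outweigh the detergent. Your cells grew on plastic with detergent from the bottle, so tissue region never entered the measurement.

Average the replicate wells, subtract Triton from Tergitol within each run at each concentration, and report mean differences with confidence intervals using n = 4. That answers your question about direct toxicity at those concentrations.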